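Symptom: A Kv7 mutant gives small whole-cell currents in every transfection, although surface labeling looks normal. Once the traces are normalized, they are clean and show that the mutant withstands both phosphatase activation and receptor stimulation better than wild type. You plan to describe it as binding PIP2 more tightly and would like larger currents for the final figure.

Likely cause: The mutant may need more PIP2 than the resting membrane supplies. Sluggish lipid exchange could blunt both depletion responses, so their agreement does not establish tight binding.

Action: Return to unnormalized currents. Repeat matched transfections with and without PIP5K to raise PIP2, and compare pA/pF at a saturating voltage. If the mutant gains proportionally more than wild type and catches up, report an increased PIP2 requirement, listing decay and recovery times separately. Partial rescue is inconclusive. Few mutants are known to behave this way, so verify yours with diC8-PIP2 on excised patches.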